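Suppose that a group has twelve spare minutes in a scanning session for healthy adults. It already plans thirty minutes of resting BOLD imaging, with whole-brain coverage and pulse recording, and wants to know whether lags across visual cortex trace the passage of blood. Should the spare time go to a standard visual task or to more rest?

The group hopes to read movement from an order of appearance. Yet locations that answer a common cue at different speeds also appear in order, and repeating the observation only makes that ambiguous order more precise.

Here each voxel answers through its local circulation. More rest would sharpen a map in which slowly responding cortex looks far downstream, and the group would probably overstate blood travel time.

The task is the better choice. Neural latencies across visual cortex differ by under a tenth of a second, so stimulation provides a nearly simultaneous start. It can nevertheless produce lags much like those at rest, which most likely reflect regional hemodynamic response timing. Such delays can also occur within single networks, putting them beyond the reach of global signal regression.

Because laboratories have obtained mixed results, the group should verify this in its own participants. It should present a wide-field reversing checkerboard for 6 seconds in every 30, calculate lags against the activated region's mean, and correlate the centered task and resting maps over shared voxels. A positive correlation across participants would show that the pattern needs no traveling trigger.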